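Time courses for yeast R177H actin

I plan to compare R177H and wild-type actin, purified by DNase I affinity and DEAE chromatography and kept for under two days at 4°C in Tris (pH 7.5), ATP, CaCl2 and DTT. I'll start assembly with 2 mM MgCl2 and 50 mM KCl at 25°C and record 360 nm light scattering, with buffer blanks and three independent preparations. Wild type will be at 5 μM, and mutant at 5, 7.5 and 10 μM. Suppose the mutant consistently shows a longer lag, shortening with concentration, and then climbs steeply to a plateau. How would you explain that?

The telling detail is the steep climb after a long lag. The lag suggests that R177H forms stable nuclei poorly, and its shortening with concentration fits, because nucleation requires several monomers to meet. Scarce nuclei alone would also tend to give a slow rise, however, so something probably accelerates assembly once it starts.

Since any large particle scatters light, could the rise be clumping? That would require the mutant to lie quiet and then aggregate rapidly under conditions that ordinarily make filaments. Your protein is fresh, selected by DNase I binding, which favors folded actin, and protected by ATP, calcium and DTT. Damaged actin at 25°C would more likely give a high starting signal or a drifting rise than a reproducible, salt-triggered lag, burst and plateau across three preparations. Filament assembly is much the better reading.

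I would therefore explain the curves as impaired nucleation followed by rapid growth, probably helped by fragmentation. Residue 177 lies near the contact between the two strands of the filament, so replacing it could plausibly destabilize both nuclei and finished filaments. Each break then creates new growing ends, and assembly accelerates until free monomer falls to the critical concentration, giving the plateau. Fragmentation remains an inference from the curve shape. Use the two 5 μM curves to measure the delay caused by the mutation, and the higher concentrations to show how far extra monomer overcomes it.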